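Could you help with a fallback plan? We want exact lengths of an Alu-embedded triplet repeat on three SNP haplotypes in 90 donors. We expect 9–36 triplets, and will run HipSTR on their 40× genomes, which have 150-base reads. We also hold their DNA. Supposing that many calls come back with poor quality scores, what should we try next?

You would be measuring something nearly as long as the window you see it through. Randomly placed windows seldom enclose a long object, so it can go unrecorded while a short one is seen repeatedly. Your windows are reads, and Alu flanks make the few useful ones harder to place. That is probably why standard callers can disagree with long-read amplicons in most carriers of longer normal alleles at such a repeat.

HipSTR often reports just the short allele, which would understate your long haplotypes. Those calls can look like clean homozygotes, so redoing only the poor ones is unsafe. ExpansionHunter also disagrees often, though not necessarily in that direction.

Move all 90 donors to long reads, and keep the genomes for SNP haplotypes. Amplify by long-range PCR from unique flanks, record the bands on a gel, and collect about 3,000 nanopore reads through the repeat per donor. Use one basecalling model throughout, because counts can shift with the model at any depth. Then size a subset by capillary fragment analysis before you describe the lengths as exact.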